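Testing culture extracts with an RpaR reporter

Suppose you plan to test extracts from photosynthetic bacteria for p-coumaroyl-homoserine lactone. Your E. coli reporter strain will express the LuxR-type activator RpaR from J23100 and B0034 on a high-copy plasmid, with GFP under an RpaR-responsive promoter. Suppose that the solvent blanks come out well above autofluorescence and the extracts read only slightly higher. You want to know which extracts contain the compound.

Scoring these extracts as nearly empty could discard real positives, because a high baseline can mask a response. Adding more activator may make matters worse. The first suspect is abundant RpaR activating GFP without its ligand.

**Remedy:** Swap the ribosome-binding site of rpaR from B0034 to B0033, without altering its ATG or the translation of GFP. For the related activator BjaR, strongly expressed in E. coli, this removes about nine-tenths of the leak and multiplies output about fourfold, at the price of a roughly fourfold higher half-maximal dose. The same gains are not established for RpaR, so aim for a lower blank and don't bank on a higher maximum.

**Check:** Measure fluorescence per optical density with no ligand, a standard at the expected extract concentration, and a saturating standard. Include the original strain, an rpaR knockout and cells without the reporter. Background above autofluorescence that persists in the knockout calls for work elsewhere, such as the reporter promoter.

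**Decision:** If the blank drops and the working standard still reads clearly, retain B0033 and assay the extracts again.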